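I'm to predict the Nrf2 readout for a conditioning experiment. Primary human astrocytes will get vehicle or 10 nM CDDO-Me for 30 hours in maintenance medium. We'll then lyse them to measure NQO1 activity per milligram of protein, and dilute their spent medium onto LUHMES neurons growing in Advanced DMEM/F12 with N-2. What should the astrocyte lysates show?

Uneven seeding is the obvious worry, but normalising to protein covers it. What makes me pause is that two culture systems meet, and a borrowed medium can switch on the response that a drug is meant to produce. Advanced DMEM/F12 with N-2 can raise astrocytic Nrf2 so far that Keap1-directed activators add nothing in co-culture. There I'd try Neurobasal/B-27 first.

For that to happen, though, the astrocytes have to be exposed to it. Our transfer runs only towards the neurons. The cells we assay stay in maintenance medium until lysis, and CDDO-Me induces NQO1 under those conditions.

I expect treated lysates to read above vehicle. I'll dose at 10 nM, harvest at 30 hours and report the ordinary treated-to-vehicle ratio.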